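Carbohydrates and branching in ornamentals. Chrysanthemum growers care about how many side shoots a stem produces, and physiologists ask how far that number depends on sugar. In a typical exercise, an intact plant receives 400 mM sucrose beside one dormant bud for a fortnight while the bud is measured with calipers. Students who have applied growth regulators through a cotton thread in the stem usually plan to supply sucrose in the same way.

Cotton is unreliable at this strength. Solutions of 300 mM or more can leave crystals along a wick, even one guarded against drying, and the plant receives an unknown dose. Retain the concentration and let the bud's leaf stalk absorb it directly. Compound leaves are fed through the cut rachis, whereas chrysanthemum's simple leaves require the petiole. Cut it, immerse the attached stump immediately, keep the tube filled, and shorten the stump by 0.5 cm after one week. The technique comes from rose, so first confirm delivery in chrysanthemum using labeled sucrose.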